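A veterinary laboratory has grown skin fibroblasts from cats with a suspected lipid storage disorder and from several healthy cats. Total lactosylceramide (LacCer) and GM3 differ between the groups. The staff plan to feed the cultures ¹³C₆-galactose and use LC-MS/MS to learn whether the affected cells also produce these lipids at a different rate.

**Which medium is the best starting point?** They should begin with regular DMEM containing 25 mM glucose plus 2.5 mM tracer, with no starvation period. Withholding glucose seems a way to favor the tracer, but human fibroblasts reportedly incorporate far less label when glucose is low or absent. The loss in synthesis probably outweighs any gain in enrichment.

**How can they tell whether this holds for cats?** They need their own pilot, since even the human evidence is slight. They should label for 24 hours at 0, 5 and 25 mM glucose with identical tracer concentrations. Labeled fraction and labeled amount per milligram of protein can disagree, so they should examine both. Extracts from restricted wells may be faint and should not be diluted beforehand.

**Does one added galactose mean that M+6 is enough?** It does not, because UDP-galactose passes label into UDP-glucose, which supplies the other hexose. They should total the singly charged signals at +6.02 and +12.04. If feline cells behave like human ones, M+12 will make up more than two thirds of labeled LacCer and GM3.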